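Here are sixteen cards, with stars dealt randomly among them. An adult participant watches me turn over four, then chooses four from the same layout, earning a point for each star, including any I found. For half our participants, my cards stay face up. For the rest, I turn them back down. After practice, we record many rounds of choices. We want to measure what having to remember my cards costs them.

Before averaging, find out who simply picks my four cards. Turning them down can make a minority do that, blanks and all, even when they can explain the rules. They know exactly where I went, but a mean makes them look forgetful. So drop the rounds where I found four stars, and call anyone who matches my whole set at least half the time a copier. Compare how common they are in each group, then compute the score gap with and without them. If it mostly closes, you cannot simply call it a memory cost.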